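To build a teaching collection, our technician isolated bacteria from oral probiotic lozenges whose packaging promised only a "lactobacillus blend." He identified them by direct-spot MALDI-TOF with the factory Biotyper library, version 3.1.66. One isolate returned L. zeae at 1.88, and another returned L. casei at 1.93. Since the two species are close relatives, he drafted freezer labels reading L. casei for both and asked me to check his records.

Both tubes should carry only isolate numbers for now, because both could hold L. rhamnosus. That is the likeliest identity of a supplement isolate called L. zeae at 1.700 to 1.999 under these conditions. Modest L. casei calls can conceal it as well. Although the library holds thirteen L. rhamnosus spectra and only one for L. casei, a commercial L. rhamnosus strain can still miss all thirteen.

Start by opening the ranked matches. A near tie between L. casei and L. zeae at around 2.2 would tentatively favor L. casei, but neither isolate scores that high. Fresh spots with 70% formic acid may help.

The most useful test is PCR for L. rhamnosus, using primers that amplify neither L. casei nor L. zeae. Include a known L. rhamnosus, plus both relatives and L. paracasei as negative controls. Back up any positive with an independent assay. For negatives whose DNA amplifies, proceed to L. casei and L. paracasei assays, then housekeeping genes, since 16S barely separates L. casei from L. zeae. The supporting evidence is limited, so let these tests decide the labels.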